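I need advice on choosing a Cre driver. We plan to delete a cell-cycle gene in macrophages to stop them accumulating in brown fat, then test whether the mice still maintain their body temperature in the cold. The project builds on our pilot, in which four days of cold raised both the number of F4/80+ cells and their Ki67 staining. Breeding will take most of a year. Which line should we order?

Ki67 readings like yours pool every cycling cell bearing F4/80, including the monocyte-derived dendritic cells that increase with cold. Expression data, still unconfirmed by flow, locate most division in dendritic cells, so your knockout could leave macrophage accumulation untouched.

Before ordering, repeat the pilot with a two-hour EdU pulse. Drop eosinophils and monocytes, then score CD64+MerTK+ macrophages separately from the other CD11c+MHCII+ cells, which are dendritic cells. If cold increases macrophage labelling, choose a driver verified to spare dendritic cells. Otherwise, redirect the project towards testing macrophage recruitment.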